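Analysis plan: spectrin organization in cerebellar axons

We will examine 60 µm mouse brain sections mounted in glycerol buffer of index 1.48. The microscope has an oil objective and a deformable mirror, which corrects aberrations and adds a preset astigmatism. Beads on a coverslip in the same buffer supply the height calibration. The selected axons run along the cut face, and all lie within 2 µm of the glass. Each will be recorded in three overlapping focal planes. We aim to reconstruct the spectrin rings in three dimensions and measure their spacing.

The axons lie within 2 µm of the coverslip, so their light crosses very little tissue, whatever the thickness of the section. We will therefore use the preset astigmatism and the ordinary bead calibration.

A preset becomes unreliable when an oil objective is focused tens of micrometres into a sample like this. Higher-order spherical aberration then survives mirror correction, rounds the spots and compresses their assigned heights. Such work needs astigmatism that increases with depth, chosen by simulation to preserve the calibration curve. The mismatch error is proportional to depth, however, and here it is essentially the same as for the beads. No depth table is needed.

The work will proceed as follows.

1. We will scan the beads through focus with the preset applied, fit their widths wx and wy, and record wx − wy against z. The monotonic part of this curve will define the usable range.
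2. At each axon, we will note the distance from the glass, optimize the mirror on blinking molecules and add the same preset.
3. Before the full recording, we will make the routine checks that spots elongate in perpendicular directions on either side of focus and that known stage steps, scaled for focal shift, give matching z shifts.
4. We will acquire the three planes and fit the blinks with the software and settings used for the beads, rejecting overlapping spots and those outside the usable range.
5. We will assign z from the bead curve, correct drift and focal shift, and merge the planes, confirming that shared rings coincide.
6. We will trace each axon's centre line, project the localizations onto it and take ring spacing from the first autocorrelation peak away from zero.

Spacing will be summarized for each axon and then for each animal. Cross-sections will be shown alongside the estimated localization precision.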